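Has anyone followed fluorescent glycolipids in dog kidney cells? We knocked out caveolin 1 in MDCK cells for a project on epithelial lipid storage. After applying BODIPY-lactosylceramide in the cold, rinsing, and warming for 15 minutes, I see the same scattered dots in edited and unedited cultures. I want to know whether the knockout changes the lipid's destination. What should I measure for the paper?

Best answer: Measure localization after sustained loading, since caveolae are a slow, minor route and early images can miss missorting. Leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, wash, and chase for 1 hour. Image live with 20 nM LysoTracker Deep Red and compare the lysosomal share of background-corrected BODIPY signal. Keep your short pulse as a control that should match. The evidence comes from mouse fibroblasts and other labs' results are mixed, so check your cells by varying dose and loading time separately.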